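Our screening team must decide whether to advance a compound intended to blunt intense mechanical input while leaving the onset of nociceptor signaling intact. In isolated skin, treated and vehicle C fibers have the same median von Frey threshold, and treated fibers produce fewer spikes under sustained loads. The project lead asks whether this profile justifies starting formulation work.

Before advancing it, measure first-spike force during identical continuous, feedback-controlled ramps in both groups.

If firing equals gain × (force − threshold), raising threshold alone removes spikes. Filaments of strength f and 2f assign every threshold between them the value 2f, so that rise can leave medians identical. A linear ramp from zero skips no forces, giving threshold ≈ ramp rate × (spike latency − conduction delay).

Accept the profile only if the threshold ratio's confidence interval excludes a meaningful change. Empirical support for ramps is indirect, so check by also giving those fibers filaments.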